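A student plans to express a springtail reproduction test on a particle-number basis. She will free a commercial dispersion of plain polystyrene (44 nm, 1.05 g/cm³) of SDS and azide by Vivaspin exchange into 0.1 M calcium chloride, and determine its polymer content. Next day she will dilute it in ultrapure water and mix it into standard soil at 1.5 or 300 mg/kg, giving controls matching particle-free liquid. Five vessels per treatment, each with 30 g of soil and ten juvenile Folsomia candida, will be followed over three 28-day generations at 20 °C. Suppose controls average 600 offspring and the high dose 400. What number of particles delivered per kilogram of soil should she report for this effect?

The obvious calculation divides the polymer dose by the mass of one sphere. A 44 nm sphere has a volume of about 4.5 × 10⁻¹⁷ cm³ and weighs 4.7 × 10⁻¹⁷ g. The one-third reduction in offspring at 300 mg/kg would then correspond to about 6.4 × 10¹⁵ particles/kg.

This assumes that the spheres are still separate when delivered. Once SDS is removed, plain polystyrene depends on its remaining surface charge to stay dispersed. Calcium typically overcomes that repulsion at roughly tens of millimolar or less, and she is using 100 mM. At stock concentrations, collisions are so frequent that aggregation will begin within seconds, and it has overnight to proceed. Dilution in ultrapure water slows further clumping but will not generally separate spheres already stuck together. Measuring polymer content confirms only the mass. If clusters averaged a thousand spheres, for example, the delivered number would be a thousandfold lower.

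The simple conversion therefore fails: the number delivered will probably be orders of magnitude lower and cannot be calculated from these data. She should report a 33% reduction at 300 mg/kg of aggregated polystyrene, quoting 6.4 × 10¹⁵/kg only as nominal primary-particle equivalents. For a defensible delivered number, she should exchange into water or very dilute monovalent buffer and confirm the size by dynamic light scattering just before dosing.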